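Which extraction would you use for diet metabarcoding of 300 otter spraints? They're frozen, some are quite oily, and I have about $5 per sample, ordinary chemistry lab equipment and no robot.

I'd use CTAB lysis and a chloroform extraction, followed by generic silica spin columns. Chloroform removes the oil, the column clears most remaining inhibitors, and it should cost roughly $2 to $3 per sample. You'll need a microcentrifuge, a heat block and a fume hood.

- Mix each barely thawed spraint and take 100 to 200 mg from several spots, avoiding jelly and large bones, which can skew the reads toward otter or a single prey item.
- Add 1 mL of buffer (2% CTAB, 1.4 M NaCl, 100 mM Tris pH 8, 20 mM EDTA, 1% PVP) and 20 µL of 20 mg/mL proteinase K. Mix at 56°C for two hours or overnight.
- Spin at 13,000 g for five minutes and take 700 µL from beneath any fat.
- Extract with an equal volume of 24:1 chloroform:isoamyl alcohol and spin for ten minutes. Repeat for oily samples.
- Mix the upper phase with five volumes of guanidine-based PCR cleanup binding buffer and load the column in portions. Acidify with sodium acetate if the buffer's indicator calls for it.
- Wash twice with ethanol wash buffer, spin dry and elute in 60 to 100 µL of warm 10 mM Tris.

Try a dozen first, including the oiliest, and amplify them neat and at 1:10 with BSA at 0.4 µg/µL. Judge by PCR, since most of the DNA will be bacterial. If dilution helps, halve the input or use diluted extracts. A short 12S marker suits fish and amphibians, but add COI if crayfish or crabs matter.

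Without a hood, use guanidine thiocyanate lysis and homemade magnetic beads, chilling and spinning the lysate to separate fat. QIAamp Fast DNA Stool is convenient but probably over budget, so save it for failures.

Include a blank in every batch of 24, and extract away from PCR products and fish tissue. Freeze the leftover spraint for repeats and hard-part identification.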